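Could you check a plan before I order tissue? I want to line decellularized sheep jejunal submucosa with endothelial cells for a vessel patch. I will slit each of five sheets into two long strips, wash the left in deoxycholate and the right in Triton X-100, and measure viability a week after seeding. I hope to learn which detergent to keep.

Change the allocation first. Pig jejunal submucosa has adjacent smooth and wrinkled regions, and human endothelial cells can survive much better on the smooth one, even when both pass the DNA limit and look alike histologically. That makes position a risk in sheep. Your layout cannot separate side from detergent, however many animals you order.

Photograph each sheet and cut along any visible boundary. If there is none, keep track of left and right. Within each animal, randomly assign pieces from every region or side to both detergents. Choose your detergent from the day-7 comparisons within those positions.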